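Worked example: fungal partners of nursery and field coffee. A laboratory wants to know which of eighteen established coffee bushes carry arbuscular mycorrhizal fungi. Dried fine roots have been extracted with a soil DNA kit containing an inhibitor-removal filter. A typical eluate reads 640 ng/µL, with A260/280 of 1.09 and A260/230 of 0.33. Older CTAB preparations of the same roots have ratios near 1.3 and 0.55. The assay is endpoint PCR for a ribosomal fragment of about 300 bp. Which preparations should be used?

The telling detail is the inhibitor-removal filter. Coffee roots release compounds that absorb ultraviolet light, but those remaining after this treatment need not inhibit polymerase once diluted. A short, multicopy target also needs little template. Expect the kit extracts to amplify, and test them before considering re-extraction. CTAB preparations can fail despite slightly better ratios, so ranking by absorbance misleads.

Divide each reading by 20 to obtain the dilution factor, here 32. The reading probably overstates the DNA, but dilutions of roughly 10- to 50-fold generally leave enough. Use 2 µL in a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

Accept extracts giving a distinct band near 300 bp beside a blank no-template control. For failures, try more and less template, and spike with amplifiable DNA to reveal inhibition. The evidence is limited and concerns only band presence in colonised roots. Confirming identity requires sequencing.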